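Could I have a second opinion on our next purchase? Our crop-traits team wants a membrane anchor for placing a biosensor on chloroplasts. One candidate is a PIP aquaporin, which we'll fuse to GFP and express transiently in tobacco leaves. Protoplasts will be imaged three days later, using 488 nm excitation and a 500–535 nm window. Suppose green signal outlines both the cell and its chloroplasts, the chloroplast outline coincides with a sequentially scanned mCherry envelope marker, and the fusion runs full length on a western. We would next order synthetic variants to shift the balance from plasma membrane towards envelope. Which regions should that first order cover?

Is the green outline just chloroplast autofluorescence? Chlorophyll emits well beyond 535 nm and fills the organelle, which makes it tempting to say no. But would any planned control notice if it were?

Sequential scanning limits mCherry crosstalk, yet anything native that 488 nm excites still appears in the green scan. Would overlap with the marker help? No, since any light from the chloroplast's edge would coincide with it. What about the western? It shows that the fusion is intact, and protein at the plasma membrane would give the same band. None of these identifies what is glowing.

Can background really make an outline? Reasoning won't settle that, but limited experimental evidence indicates that it can. At ordinary GFP settings, chloroplast autofluorescence can appear as a green rim, making a plasma membrane protein seem to occupy the envelope too. You could be paying to improve an anchor that never reaches chloroplasts.

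So the first order should cover no regions yet. Image protoplasts lacking GFP at identical power, gain and display settings, and look for the same rims. Then use lifetime imaging or spectral unmixing to compare the rim with genuine GFP at the plasma membrane. If they differ and the rim matches chloroplast background, drop this candidate. Variants are worth buying only once the rim proves to be GFP and is traced to the envelope itself.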